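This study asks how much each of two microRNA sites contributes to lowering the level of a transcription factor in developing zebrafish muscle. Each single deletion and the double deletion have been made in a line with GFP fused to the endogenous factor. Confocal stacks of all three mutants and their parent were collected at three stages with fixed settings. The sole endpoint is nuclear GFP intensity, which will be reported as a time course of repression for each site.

Fluorescence reports how much fusion protein is present, and says little about how well that protein works. This matters when tagged animals are used to judge the consequences of overexpression, because a slightly impaired fusion can rise without causing the defect that native protein would cause. Such studies need matching edits in untagged animals. Our endpoint is abundance alone, compared among lines bearing the same tag, so the existing fish are sufficient and the standard ratio analysis will be used.

We will segment muscle nuclei at matched positions along the trunk, exclude saturated images, subtract background and average the nuclei within each embryo. The embryo will be the unit of replication. At each stage, fold derepression will equal the mean corrected intensity of a mutant divided by that of the tagged parent, and will be given with a confidence interval.

The single deletions will be compared with the double to assess redundancy. Little change in either single, alongside a clear rise in the double, will be read as each site being largely sufficient for repression.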